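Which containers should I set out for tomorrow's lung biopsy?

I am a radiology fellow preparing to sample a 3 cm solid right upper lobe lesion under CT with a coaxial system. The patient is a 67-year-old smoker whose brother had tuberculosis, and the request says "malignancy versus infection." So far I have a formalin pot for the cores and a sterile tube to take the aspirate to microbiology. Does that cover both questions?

Add a second formalin pot, and use it to send some aspirate for a paraffin cell block. A block finds fewer cancers than cores do, but it finds some different ones. Reading both may cut your misses by about half, a gain you lose if microbiology gets the whole syringe.

Take two or three cores into 10% formalin and request organism stains. Remove the gun, fit a 10 mL syringe onto the introducer, and aspirate just before you come out. No extra needle is required. Try this even if coring fails, provided the patient is stable.

Set aside sterile, unfixed portions for mycobacterial/fungal culture and tuberculosis PCR, plus an anaerobic bottle if you suspect bacteria. The rest goes in your second pot. Phone both laboratories today about minimum volumes, as there is no established split.

Do this even with beautiful cores, which can turn out to contain only neighboring inflammation. Malignancy in either pot counts, and a suspicious lesion needs pursuing despite negative pathology or a positive culture.

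The evidence is retrospective and from one center, so log how many of your confirmed cancers appear only in the block.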